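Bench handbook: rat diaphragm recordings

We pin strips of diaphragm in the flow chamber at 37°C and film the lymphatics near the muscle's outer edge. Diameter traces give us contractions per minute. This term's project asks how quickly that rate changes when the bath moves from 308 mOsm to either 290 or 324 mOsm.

1. Check working glucose against 5 mM, because high glucose can suppress contractions.
2. Set osmolarity with 1, 16.5 or 33 mM mannitol over fixed salts and 16.5 mM glucose. Avoid sorbitol, which itself cuts frequency by up to half, confounding dose with osmolarity.
3. Validate against non-suppressive, glucose-only saline at equal osmolarity, because mannitol is dependable for only about 20 minutes.
4. Equilibrate in that glucose-only saline, so the window remains available for a 5-minute mannitol baseline and one 15-minute test.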